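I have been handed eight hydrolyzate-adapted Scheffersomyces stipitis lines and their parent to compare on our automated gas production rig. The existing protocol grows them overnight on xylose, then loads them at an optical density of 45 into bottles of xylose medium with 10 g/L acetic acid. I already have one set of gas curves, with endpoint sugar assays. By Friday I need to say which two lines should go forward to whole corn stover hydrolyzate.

The overnight sugar is xylose, so these cells arrive already induced. In stover hydrolyzate they will use glucose first, then switch under acid stress. If adaptation improved that switch, my curves miss it, and the order could reverse. Evidence for such reversals is slim, so I will check. I will grow every strain separately on glucose and xylose, harvest before the sugar runs out, wash, and load equal biomass. Counting from loading to include the lag, I will rank each set against its parent, verifying with xylose assays. If they disagree, the glucose-grown order decides.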